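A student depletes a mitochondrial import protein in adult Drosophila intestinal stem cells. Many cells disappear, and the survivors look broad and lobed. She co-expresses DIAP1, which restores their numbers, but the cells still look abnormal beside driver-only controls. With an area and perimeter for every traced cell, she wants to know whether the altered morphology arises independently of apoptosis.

Start with what produces each outline. Area reflects the knockdown plus DIAP1, which can enlarge these cells unaided. Convolution reflects genotype plus area, since bigger cells tend to be more lobed even in controls. DIAP1 could therefore generate both abnormalities.

It follows that the reference must be flies expressing DIAP1 alone. Only enlargement beyond theirs supports an apoptosis-independent size effect, and equal enlargement settles nothing. It also follows that shape must be judged at comparable area. Calculate 4π × area/perimeter² within a size range the genotypes share, then compare per-gut medians.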